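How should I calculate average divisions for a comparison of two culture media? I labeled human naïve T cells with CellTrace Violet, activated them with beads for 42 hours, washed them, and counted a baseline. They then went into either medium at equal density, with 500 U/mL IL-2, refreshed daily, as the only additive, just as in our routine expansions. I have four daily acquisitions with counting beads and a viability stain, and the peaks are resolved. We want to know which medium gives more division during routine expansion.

A dye profile describes only the cells that survive to be measured, and recently activated naïve T cells depend heavily on IL-2 to stay alive. That becomes a problem when you block IL-2 and CD25 to isolate the divisions programmed by a brief stimulus. The deprived cells die, and late averages become unreliable. In that experiment, you would add about 30 U/mL IL-2 alongside the blockers to support survival without lengthening division.

Your cells receive abundant fresh IL-2 every day, with nothing blocking it. They are not deprived, and any division driven by IL-2 is part of the expansion you want to measure. The standard analysis is right for the files you already have.

1. Gate on live, single T cells, using the same strategy for both media.
2. Locate generation zero with an undivided, labeled reference, and assign the successive peaks. Each division roughly halves the fluorescence.
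3. Use the counting beads to convert each peak into an absolute number per well, N_i, where i is the generation. Account for any splitting or sampling.
4. Calculate C_i = N_i/2^i. This converts descendants back into starting-cell equivalents, so that a founder with eight descendants does not count eight times.
5. Calculate mean division number as Σ(i × C_i)/ΣC_i for every well and day.
6. Divide ΣC_i by its baseline value to track survival. This helps you distinguish a medium that supports more divisions from one that simply keeps more cells alive.
7. Plot both quantities against time, and compare the media within each donor. Treat donors as your biological replicates, and average replicate wells first.

The curves may still be climbing on day four, which is reasonable with continued feeding. Compare them at matched times, and describe the result as division under your expansion conditions. You have no reason to change the cultures.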